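A fixed rule modelled on conspicuous examples rejects genuine cases that are faint or small, leaving a sample that seems to justify the rule.

In metabolite mass spectrometry, software infers a compound's mass from several related ions. On some instruments, a default intensity filter retains the main ion but deletes its weaker companions, so detection looks healthy while mass assignment fails.

In genomics, mobile elements called SVAs sometimes carry neighbouring DNA to new sites. Demanding that this cargo exceed a minimum length and match one location misses tiny or shared segments. In both fields, the losses fall on a particular class.

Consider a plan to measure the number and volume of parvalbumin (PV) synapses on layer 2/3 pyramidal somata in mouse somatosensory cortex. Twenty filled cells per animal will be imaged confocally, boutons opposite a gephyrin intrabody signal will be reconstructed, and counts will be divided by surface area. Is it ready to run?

Not yet, because the intrabody acts as the filter, and scaffold-poor synapses correspond to weak ions and short cargo. Density may read low and, since gephyrin-positive boutons are nearly twice as large, volume high.

Gephyrin can be undetectable at 20–35% of verified somatic inhibitory synapses, and at about 60% of apposed PV boutons imaged this way, although some of those may contact neighbours. Define synapses as PV/VGAT boutons with GABA-A receptor α1 facing the soma, and record gephyrin separately. As published findings vary, check some negative contacts by serial electron microscopy.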